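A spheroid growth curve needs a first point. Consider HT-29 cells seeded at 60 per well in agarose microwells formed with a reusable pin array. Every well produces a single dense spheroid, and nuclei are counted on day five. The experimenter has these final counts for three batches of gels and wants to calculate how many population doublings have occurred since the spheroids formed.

Doublings equal log₂(final count/starting count), but inserting 60 assumes that every cell joined the spheroid. Extracting the pins can leave ragged walls that physically retain perhaps 10–50% of the cells. Neither the non-adhesive gel nor a polished or coated array rules this out, and waiting helps little because most retained cells stay for days. If half are stranded, the calculation misses a whole doubling, however dense the spheroid looks.

First determine delivery, D, by counting about ten test dispenses while stirring. Then make the decisive observation: at the designated start, focus through several wells per batch from rim to base and count the cells outside the aggregate, W. The starting count is D − W, and the collected fraction is (D − W)/D. Compare with nuclear counts made before much division, and give seeded and measured values with standard deviation, sample size and time.

The quoted range rests on thin evidence and cannot replace these counts. Without them, 60 remains an upper bound, and the report should say that incorporation was not measured.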